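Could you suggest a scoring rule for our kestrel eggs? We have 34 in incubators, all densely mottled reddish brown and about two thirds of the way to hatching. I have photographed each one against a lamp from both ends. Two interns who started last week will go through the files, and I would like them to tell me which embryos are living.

Mottled shells can conceal vessels and blood rings, while the air cell's outline usually still shows and blurs after death. Demanding vessels would therefore risk condemning living kestrels.

Have your interns examine the bright space in each blunt-end picture. A crisp, smooth margin suggests life, and a hazy one suggests death or infertility. Retake poor pictures.

This cue has limited support from another species, so confirm that kestrel eggs which hatched had crisp margins at this age. Ask an experienced colleague to candle any egg again before you remove it.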